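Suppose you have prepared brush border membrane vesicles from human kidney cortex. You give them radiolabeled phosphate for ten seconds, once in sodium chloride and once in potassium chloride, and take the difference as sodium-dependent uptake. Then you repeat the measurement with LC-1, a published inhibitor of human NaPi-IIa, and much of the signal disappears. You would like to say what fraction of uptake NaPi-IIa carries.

The lost signal overstates that fraction by roughly 20–40 percentage points. LC-1 blocks all three SLC34 transporters, so you have also silenced NaPi-IIb and NaPi-IIc, whose combined contribution matters in humans.

You need a selective NaPi-IIa inhibitor, such as BAY-767, alongside it. Split one preparation and measure sodium-dependent uptake with vehicle (V), BAY-767 (S), and LC-1 (P). The fraction carried by NaPi-IIa is (V − S)/V. The further drop, (S − P)/V, belongs to NaPi-IIb/c, and what survives, P/V, is transport outside the SLC34 family.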